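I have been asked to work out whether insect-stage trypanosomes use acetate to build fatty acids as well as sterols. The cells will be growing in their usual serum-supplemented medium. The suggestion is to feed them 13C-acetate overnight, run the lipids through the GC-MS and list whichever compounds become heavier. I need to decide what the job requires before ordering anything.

The fatty acid half of that list is where I could be misled. In procyclic Trypanosoma brucei grown in SDM79 with serum, fatty acids show no clear 13C enrichment, yet they take up about as much 14C-acetate as sterols do. Listing only the heavier compounds would drop a whole class of products.

So I need [1-14C]acetate. I will give 10^8 cells 10 µCi in 5 ml with 4 mM acetate for 16 hours, holding glucose, threonine, leucine and proline at 4 mM each. Reference cells go into the same run, since rates shift between experiments. Half the lipid extract will become fatty acid methyl esters, and half will be kept for sterols. I will separate measured aliquots on two thin-layer plates and count the bands.

Dividing band dpm by the medium's dpm per nmol of acetate gives nmol, which I must correct for halving and loading, then express per hour and cell number.

I will order both tracers, using 13C to identify the sterols and recording any flat fatty acid signal as below detection.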